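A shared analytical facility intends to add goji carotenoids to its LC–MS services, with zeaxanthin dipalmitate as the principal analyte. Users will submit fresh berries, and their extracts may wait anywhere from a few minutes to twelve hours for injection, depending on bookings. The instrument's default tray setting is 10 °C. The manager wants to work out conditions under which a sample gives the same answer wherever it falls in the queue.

A facility would ordinarily keep the cold default, since heat degrades carotenoids, but for this ester that makes the answer depend on the booking schedule. In goji extracts its signal drops about a tenth hourly at 10 °C and remains steady at 20 °C.

To see what follows, write the peak area as A = R × c × r(t). Here R is the detector response, c is the concentration as prepared, and r(t) is the share of signal left after t hours. Dividing A by R reports c × r(t), so recovering c requires r to stay near one.

Treating the hourly loss as compounding gives r(t) ≈ 0.9^t in the cold. This is only a rough guide, but it implies that a vial waiting six or seven hours reports about half its content. Randomizing the queue would redistribute that error without removing it. The first and largest requirement is therefore a tray at 20 °C.

Light and oxygen can also reduce r. A workable safeguard is amber vials together with butylated hydroxytoluene in the extraction, at 0.2% w/v for the initial ethanol:hexane and 0.1% for subsequent hexane. The antioxidant seems to aid stability.

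Next, the ester must dissolve in the first place. Use ethanol and methyl tert-butyl ether at 2:1 by volume, for example 600 µL and 300 µL for the dried extract of 50 mg of fresh berry. The ether boosts the signal substantially, but should not be presumed to make the cold default safe.

Finally, R must be constant. Abundant carotenoids can saturate the detector, so also inject a tenfold dilution in the same solvent. Keep each user's comparison within one session, as areas can scatter by roughly a fifth across consecutive days.

Together these conditions give about a day of acceptable stability, which covers the longest planned wait. Write 20 °C into the goji method and confirm it at every changeover.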